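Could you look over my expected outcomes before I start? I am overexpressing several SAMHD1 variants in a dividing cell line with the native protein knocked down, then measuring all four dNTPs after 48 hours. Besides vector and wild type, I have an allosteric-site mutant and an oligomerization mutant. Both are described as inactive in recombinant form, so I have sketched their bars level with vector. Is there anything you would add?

Neither of your mutations is in the catalytic site. Both interfere with switching the enzyme on, and proteins of that kind can still drain dNTPs when cells make them in excess. Redraw both bars below vector. An allosteric mutant like D137A belongs between vector and wild type, at a height you cannot yet know.

1. Above all, add D207N or another catalytic mutant as your null, and confirm comparable expression by immunoblot.
2. Pilot the whole panel. Different groups have had different outcomes, so the pattern needs checking in your line.
3. Score each dNTP as R = (vector − mutant) / (vector − wild type), the share of wild-type depletion retained. Use separate transfections to estimate uncertainty, and test each mutant against both vector and wild type.
4. Check that D207N scores about zero and that a second dNTP assay gives the same order.
5. Follow up positive scores with lower expression and with knockout cells. These test whether sheer abundance or residual native protein is helping, neither of which is an established cause.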